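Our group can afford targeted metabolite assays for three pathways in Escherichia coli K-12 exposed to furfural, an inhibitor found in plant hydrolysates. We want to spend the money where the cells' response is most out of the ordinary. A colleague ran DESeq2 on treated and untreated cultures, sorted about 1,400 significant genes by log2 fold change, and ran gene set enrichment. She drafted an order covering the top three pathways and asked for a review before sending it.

Hold the order, because that ranking favors pathways that swing widely under almost any treatment. A tightly controlled metabolic pathway could be making an exceptional move and still miss the shortlist.

First measure each gene's habitual variability, its transcriptional plasticity (TP). In several hundred diverse, normalized, quality-filtered E. coli samples, fit the standard deviation of log2(RPKM + 1) against its mean by LOESS. TP is the gene's residual plus the average fitted value.

Then remove TP's contribution to the significant log2 fold changes (LFC). Fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for induced and repressed genes. With residual e and that direction's mean fitted value m, rank by sign(LFC) × (10^e + 10^m). Confirm that magnitude correlated with TP beforehand and no longer does, then repeat the enrichment.

Choose the assays from this list, with Wald-ranked results alongside, since neither has been shown superior. Pathways that drop out may still be responding, but only as much as their plasticity predicts. The assays will independently test any newcomers.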